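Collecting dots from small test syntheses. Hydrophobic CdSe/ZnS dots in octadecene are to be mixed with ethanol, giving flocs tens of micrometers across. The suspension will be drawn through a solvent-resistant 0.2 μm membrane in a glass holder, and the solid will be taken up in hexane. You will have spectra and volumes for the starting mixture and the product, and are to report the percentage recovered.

Precipitation cannot be counted on for capture when dots must adhere to a surface, as on a bead column, where methanol loading onto silanized glass is an established route. Here the pores are far smaller than the flocs. They are held by size and need no adhesion, so precipitating first is correct.

1. Record the crude's volume and the first-exciton absorbance of a diluted aliquot, to establish the starting amount.
2. Add ethanol and let the flocs form before filtering, because individual dots would pass through the pores.
3. Filter the suspension and rinse with ethanol, which displaces oily liquid while keeping the dots agglomerated.
4. Inspect the filtrate under a UV lamp, since the dots' emission color reveals any that remained dispersed.
5. Change the receiver before adding hexane, because the redispersed dots will now pass through the membrane.
6. Multiply absorbance by dilution factor and volume for both product and crude, so that you compare amounts. Report 100 times the product value divided by the crude value.

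Use ethanol flocculation and filtration as planned.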